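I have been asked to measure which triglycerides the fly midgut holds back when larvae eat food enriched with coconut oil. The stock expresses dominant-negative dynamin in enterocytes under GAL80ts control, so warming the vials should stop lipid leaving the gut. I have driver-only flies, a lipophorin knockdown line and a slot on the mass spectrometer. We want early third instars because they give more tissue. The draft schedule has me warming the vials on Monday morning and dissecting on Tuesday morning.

The schedule is the first thing I need to change. A full day sounds safe for lifting GAL80ts repression, but retention under this block is brief. Droplets increase within 3 hours, fill most of the posterior midgut by about 6, and are strongly reduced by 24. On Tuesday I could find normal or even low triglyceride and wrongly decide that these fats are not retained.

Why would the store shrink? It gains from uptake and synthesis and loses through export and consumption. Export seems to need endocytosis of lipid transfer particle, so it stops early. Dynamin also helps with some delivery to the cell surface, so uptake may fail later, although that explanation is untested.

The timings rest on qualitative imaging of second instars, and my older larvae on richer food may differ. Here is what I will do.

1. I will shift larvae on the coconut diet from 18°C to 29°C and stain guts with Nile red at 0, 3, 6, 9, 12 and 24 hours, treating driver-only larvae identically.
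2. I will take the earliest time that looks like lipophorin knockdown. If the pilot falls through, I will use 6 hours.
3. I will keep the main batch at 18°C until nearly the harvest stage, then transfer it to prewarmed food. Staggering the transfers will give every pool the same induction at dissection.
4. I will assay total triglyceride in spare guts to scale the internal standard, since pictures cannot give me a fold change. I will normalise the final values to polar lipid.
5. I will stain siblings at harvest. If we have antibodies, I will look for lipid transfer particle accumulating at enterocyte boundaries with lipophorin distribution unchanged.

If droplets are sparse, I must look earlier before I try a longer shift. Any later comparison with the lipophorin line should include species proportions as well as totals, because that block lasts much longer.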